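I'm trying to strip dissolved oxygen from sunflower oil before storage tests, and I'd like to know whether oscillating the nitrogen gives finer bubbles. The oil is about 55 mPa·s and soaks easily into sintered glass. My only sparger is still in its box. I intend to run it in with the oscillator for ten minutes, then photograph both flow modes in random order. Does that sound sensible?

Skip the oscillating run-in and take every steady photograph first, starting with the dry sparger. In viscous, wetting liquids, oscillation can leave later steady bubbles about 25–45% smaller, probably by drawing liquid into pores. This lasts half an hour or possibly until drying, so running in or randomizing would understate the benefit.

Track the settled baseline for drift, then oscillate at matched outlet flow. Report 1 − (oscillatory mean diameter/original steady mean diameter). The aftereffect is unconfirmed in oil, so check with separately labeled steady photographs at the end.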